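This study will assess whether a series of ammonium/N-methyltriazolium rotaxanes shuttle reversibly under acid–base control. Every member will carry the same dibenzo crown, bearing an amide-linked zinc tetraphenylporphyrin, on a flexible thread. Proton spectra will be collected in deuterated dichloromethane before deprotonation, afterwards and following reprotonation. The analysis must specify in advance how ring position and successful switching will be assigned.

Each change will be calculated as the shift after base minus the initial shift, so that positive values are downfield.

Ring position will be assigned from the triazolium C–H (expected change about +1.5 ppm), its adjacent CH₂ (about +0.7 ppm) and the CH₂ groups flanking the ammonium (about −1.2 ppm). These signals are governed mainly by charge and hydrogen bonding, and retain their normal behaviour with this crown. We adopt the assignment knowing that it has not been benchmarked against an independent probe of position.

The N–CH₃ change will be reported but excluded from the success criterion. With this porphyrin crown it is positive, on the order of half a ppm, whereas porphyrin-free shuttles give a negative value. The conventional methyl criterion would therefore misclassify working compounds. A positive value will not be presented as proof of a folded conformation.

Compounds whose three primary signals disagree, or do not approximately recover with acid, will be classed as unconfirmed. Those showing all three changes and their recovery will be classed as reversible shuttles.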